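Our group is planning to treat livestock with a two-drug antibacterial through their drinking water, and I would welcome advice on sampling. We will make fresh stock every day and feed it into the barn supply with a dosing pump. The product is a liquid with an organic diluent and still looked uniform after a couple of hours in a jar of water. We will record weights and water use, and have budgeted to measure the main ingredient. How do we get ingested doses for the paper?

Budget for measuring both ingredients in trough water. The less soluble one can fall to a small fraction of target while its partner arrives normally, so scaling from the label can put you out by an order of magnitude. Neither the diluent nor your jar test rules that out.

Work out each stock concentration as target divided by pump fraction, and test that mixture for a full day with the barn's water and temperatures. Once treatment begins, collect from the tank and several troughs just before renewal, then at about 1, 4, 8 and 12 hours. Compare each result with its target. An early deficit in both drugs suggests the pipes are filling, while a lasting deficit in one means selective loss.

For daily doses, add up concentration times litres drunk per kilogram across intervals. Anything unassayed should appear as "not determined", with its nominal dose and a caution in a footnote.

Watch for deposits, and sample after the final flush. Few systems have been characterised, so let your own results decide whether to try weaker stock with a higher pump setting.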